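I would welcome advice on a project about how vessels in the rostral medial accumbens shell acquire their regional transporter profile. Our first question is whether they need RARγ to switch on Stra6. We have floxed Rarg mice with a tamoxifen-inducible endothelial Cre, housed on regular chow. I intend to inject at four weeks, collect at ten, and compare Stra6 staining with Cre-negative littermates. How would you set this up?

Much of the Stra6 staining in these vessels survives for weeks after RARγ deletion on chow, although most of its early induction by vitamin A requires RARγ. Your schedule would therefore understate the receptor's role in switching it on. The receptor has to be gone before the vitamin arrives.

Give pregnant dams a diet with 0 IU/kg vitamin A from embryonic day 14, and wean onto it. A reduction to 2,400 IU/kg leaves Stra6 strongly expressed. At four weeks, inject both genotypes intraperitoneally with 2 mg tamoxifen daily for three days. Supply 14,000 IU/kg at five weeks and collect at six, leaving some mice of each genotype depleted throughout.

Measure the percentage of CD31-positive length stained for Stra6, separating strong from weak signal, and compare the refed minus depleted difference between genotypes. Expect controls to recover and knockouts to show very little strong staining.

Since you want to know how expression is acquired, set up timed matings now and frame the result as a test of the first week of induction.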